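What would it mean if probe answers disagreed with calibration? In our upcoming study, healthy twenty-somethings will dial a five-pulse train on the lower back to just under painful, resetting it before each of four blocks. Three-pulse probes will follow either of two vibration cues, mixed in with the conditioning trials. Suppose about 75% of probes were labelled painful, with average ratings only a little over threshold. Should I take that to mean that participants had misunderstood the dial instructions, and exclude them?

No, that is the expected result for this procedure, despite the shorter train and the resets. Losing control of the stimulus may contribute, or the test context may raise ratings.

Find your own rate beforehand by piloting computer-delivered probes within the full conditioning sequence. You want roughly half called painful across cues. If you get far more, two pulses or a lower dial target are the first things to try, followed by another pilot to see whether they work. Adjust the stimulus and keep the participants.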